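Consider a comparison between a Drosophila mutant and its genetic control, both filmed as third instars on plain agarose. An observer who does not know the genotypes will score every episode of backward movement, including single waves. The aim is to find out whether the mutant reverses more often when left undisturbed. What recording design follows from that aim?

Backward movement normally occupies under 1% of a third instar's time and mostly comes as one or two waves. That is an obstacle when an analysis needs consecutive cycles, as segmental phase measurements do. In that case, tying dental floss around the thorax supplies runs of backward waves.

Here, however, the quantity sought is how often an undisturbed larva reverses. A single wave counts as an event, and a recording with none is valid data. A tie would replace the spontaneous rate with a response to the tie.

The design therefore follows from ordinary counting. If a larva starts bouts at rate r and is watched for time T, its expected count is r × T. Estimate r as bouts divided by observed minutes. Because r is small, precision requires plenty of larvae and observation time. Define a bout beforehand, handle both genotypes alike, retain the zeros and treat each larva as a replicate.

Film the larvae untied, as planned, and compare their reversal rates.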